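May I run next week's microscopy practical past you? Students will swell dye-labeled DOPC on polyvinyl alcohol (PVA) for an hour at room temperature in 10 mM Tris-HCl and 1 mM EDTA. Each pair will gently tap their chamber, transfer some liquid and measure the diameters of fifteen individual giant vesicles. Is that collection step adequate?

Yes, it is. Tapping causes trouble in salty buffers such as PBS or HEPES with 150 mM NaCl, where DOPC forms crowded hemispheres on the PVA and comes off in clusters. Those preparations call for gentle pipetting just above the film.

Your buffer has no added NaCl, so the vesicles grow as separate, closed spheres that a light tap readily frees. Have the students tap as planned, transfer with cut tips into chambers coated with 3 mg/ml beta-casein, and start measuring.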